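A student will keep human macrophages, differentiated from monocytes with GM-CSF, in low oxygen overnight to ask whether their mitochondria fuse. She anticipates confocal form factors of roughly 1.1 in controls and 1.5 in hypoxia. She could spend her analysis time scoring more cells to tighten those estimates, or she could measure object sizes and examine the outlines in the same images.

Which option should she take? She should examine sizes and outlines, since even a very precise rise from near 1 shows only reduced circularity.

Why does the rise fall short of showing fusion? Round objects also score higher when they bud or lie too close together to be resolved.

How should she decide? She should compare length and area with same-day controls and view high scorers blind to treatment. She should favor fission if small dumbbells or buds accompany smaller fragments, and elongation if the objects are longer, smooth tubules.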